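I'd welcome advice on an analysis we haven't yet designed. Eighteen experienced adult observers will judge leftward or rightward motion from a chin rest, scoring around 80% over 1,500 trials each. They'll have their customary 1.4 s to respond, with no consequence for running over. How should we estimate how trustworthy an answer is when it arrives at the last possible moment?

You are asking about the edge of an interval whose length your observers know well. Near such an edge, people probably relax what counts as enough to go on, so earlier performance is a generous guide. Both a slowest-bin average and a truncated fixed-bound model could make last-moment answers look informative when they are nearly guesses.

Even a consequence-free window can leave omissions rare and bring accuracy gradually down to about chance. Evidence from other groups is mixed, so measure it. Fit each observer's single trials with logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0), where RT is response time, b1 ≥ 0, and a is grid-searched to minimize squared error. Report the group confidence interval at 1.4 s, with omission counts. Finally, confirm that the RT tail is smooth and that simulated fixed-bound data don't also yield chance under this regression.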